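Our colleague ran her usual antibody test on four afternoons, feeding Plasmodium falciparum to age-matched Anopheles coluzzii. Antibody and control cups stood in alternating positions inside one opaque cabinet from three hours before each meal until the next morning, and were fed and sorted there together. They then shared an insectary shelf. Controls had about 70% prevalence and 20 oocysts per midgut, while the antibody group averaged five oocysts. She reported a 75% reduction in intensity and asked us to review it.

Her reading is sound. An apparent block deserves suspicion when controls were darker than treated mosquitoes around the meal. Darkness from a few hours before feeding until the next morning raises oocyst prevalence and intensity in this species, and neither a shared feeding hour nor selection of engorged females reliably removes that difference.

Here, both groups occupied the same cabinet throughout that period and were handled together. Whatever darkness contributed, they had the same exposure to it, so lighting does not explain the gap. She needs no lighting correction or repeat feed on that account.

The usual calculation applies: 100 × (1 − 5/20) gives 75%. Her controls also clear the benchmark of at least 50% prevalence and five oocysts per midgut. She should obtain a confidence interval from a negative binomial model, with antibody as a fixed effect and feed and cup as random effects. A binomial analysis of prevalence belongs beside it, along with the control values. The report can then go forward.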